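When detection hangs on one particular consequence, anything that skips that consequence escapes. The usual score for vaccine damage in trout chiefly counts adhesions between abdominal tissues. Fish can develop pigmentation or accumulate fluid without adhesions, so the vaccine looks safer than it is.

A screen for tumour-reactive T cells that counts cell division has a comparable gap. Killing can occur without measurable multiplication, possibly because tumours give too little of the extra encouragement that division requires. Effective killers are recorded as unresponsive.

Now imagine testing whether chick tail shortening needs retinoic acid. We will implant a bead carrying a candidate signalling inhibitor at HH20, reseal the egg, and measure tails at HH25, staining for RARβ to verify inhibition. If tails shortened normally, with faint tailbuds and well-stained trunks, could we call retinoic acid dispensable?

Our verification requires RARβ transcription as those tests required adhesions or division, so continuing activity could slip past. Indeed, even untreated late tailbuds stain weakly despite active signalling. A useless bead would seem effective, and we would have rejected the hypothesis without testing it.

Verify with Crabp2, which does report in this tissue, possibly owing to its DR1/DR2 response elements, where RARβ has DR5. Include vehicle beads and beads with established RAR and RXR antagonists, and develop all stains together. The antagonists should lower tailbud Crabp2 in roughly three quarters of embryos, providing the local validation that trunk staining cannot. Interpret tail length only if the candidate lowers it too.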